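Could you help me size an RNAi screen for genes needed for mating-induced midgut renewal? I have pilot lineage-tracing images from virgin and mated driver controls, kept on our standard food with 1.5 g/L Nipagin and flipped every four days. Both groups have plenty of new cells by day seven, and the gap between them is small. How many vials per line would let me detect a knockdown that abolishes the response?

Most people would put the pilot difference and variance straight into a power calculation. However, your virgins should have few new cells after a week, so that difference may be artificially small. Virgin vials can become slimy with microbes, probably because larvae are missing, and the stress drives renewal towards mated levels. Responsive lines could then look like hits, however many vials you use.

First, watch virgin food daily for a sticky film. If it develops, rerun both groups under your current routine and on 3 g/L Nipagin with flips every one or two days, matching solvent. The dose has not been formally optimised, so check surfaces, survival and egg laying. Decide in advance to drop slimy vials, and tally them by group.

If virgin renewal falls and the gap widens, adopt those conditions and size the screen from the clean pilot. For 80% power at a two-sided 5% level, the genotype-by-mating interaction needs roughly 32 × (s/d)² vials in each of its four groups. Here s is the between-vial standard deviation of log renewal, and d is the log mated/virgin ratio. Allow more for multiple testing.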